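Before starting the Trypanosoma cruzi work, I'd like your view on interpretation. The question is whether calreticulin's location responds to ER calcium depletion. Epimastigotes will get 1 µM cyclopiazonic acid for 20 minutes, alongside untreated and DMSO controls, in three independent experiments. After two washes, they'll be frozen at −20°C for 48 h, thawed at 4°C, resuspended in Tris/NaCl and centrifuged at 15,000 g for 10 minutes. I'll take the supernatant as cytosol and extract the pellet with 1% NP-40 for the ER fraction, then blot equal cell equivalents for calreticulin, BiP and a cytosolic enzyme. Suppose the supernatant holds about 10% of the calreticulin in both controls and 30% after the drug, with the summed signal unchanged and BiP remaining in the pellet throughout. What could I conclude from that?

Consider what your parasites go through. For 20 minutes, cyclopiazonic acid inhibits the ER calcium pump while calcium continues to leak out. During the washes the drug is removed and the stores may begin to refill, until freezing stops transport. Recovery could shrink the response, but it would not readily create a threefold increase over the controls. Quick, cold washes will keep that loss small.

A stressed cell might also secrete calreticulin, some of which could stick to its surface and later enter your supernatant. To explain the result, a fifth of the entire cellular pool would have to be exported in 20 minutes, stay attached through two washes and then come off in plain Tris/NaCl after thawing. The unchanged total argues against substantial loss to the medium, so recapture would also have to be very efficient. Some surface calreticulin is plausible, but that whole sequence is unlikely.

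The cell next experiences ice, and a calcium-depleted ER might be more fragile. General rupture sufficient to release another 20% of the calreticulin should also release detectable BiP, which you don't see. Selective escape after thawing is not strictly excluded, but it needs the additional assumption that one soluble luminal protein passes through damaged membranes while the other stays behind. Comparable release of your cytosolic enzyme would confirm that the treated cells were not simply opened more efficiently.

You could reasonably conclude that cyclopiazonic acid shifts about 20% of total calreticulin from the ER-containing fraction into the cytosolic fraction, tripling its cytosolic share without a net change in abundance or general ER leakage. That supports the view that its location responds to ER calcium depletion. It is consistent with retrotranslocation, although the blots do not identify the route or separate falling luminal calcium from the accompanying cytosolic calcium signal.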